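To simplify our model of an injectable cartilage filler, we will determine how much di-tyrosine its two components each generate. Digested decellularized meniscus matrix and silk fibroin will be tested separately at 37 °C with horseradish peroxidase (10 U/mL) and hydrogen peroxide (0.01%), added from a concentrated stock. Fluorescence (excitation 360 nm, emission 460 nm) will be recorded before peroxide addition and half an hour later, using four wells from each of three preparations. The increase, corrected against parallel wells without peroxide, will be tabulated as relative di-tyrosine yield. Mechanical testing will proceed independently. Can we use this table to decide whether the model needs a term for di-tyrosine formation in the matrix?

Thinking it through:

The table can settle the question only if a given amount of di-tyrosine produces a comparable fluorescence increase in both materials. Replication addresses noise, and adding peroxide from concentrated stock makes dilution negligible. The harder issue is what else changes in the wells.

Silk fibroin is rich in tyrosine and starts with relatively little fluorescence, so it should give a clear rise. Meniscus matrix is mostly collagen, which is poor in tyrosine and already carries fluorescent crosslinks and glycation products. Excitation at 360 nm and emission at 460 nm capture that background well, while lying away from the di-tyrosine maxima near 320 and 410 nm. The matrix measurement is therefore likely to be a small signal on a large background.

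Subtraction would handle this if the background behaved identically with and without peroxide. The parallel wells do account for warming, lamp drift and much of the scattering from spontaneous collagen gelation. But peroxide with peroxidase is an oxidising system that could destroy or alter existing fluorophores, and this would happen only in the treated wells. Lost background could then cancel newly formed di-tyrosine, producing a zero or even negative yield despite real crosslinking. Silk would be much less affected, so the error would favour dropping the matrix term, and could repeat across all three preparations.

Independent mechanical testing would not resolve this, because stiffness does not identify the bonds responsible. The size of the optical error is uncertain, but a low reading is exactly the result that would be ambiguous.

The table alone should therefore not decide the matter. Keep the matrix term provisionally, and measure di-tyrosine in acid hydrolysates of treated and untreated samples by chromatography against an authentic standard. Include the blend, since matrix tyrosines may couple to silk more readily than to each other.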